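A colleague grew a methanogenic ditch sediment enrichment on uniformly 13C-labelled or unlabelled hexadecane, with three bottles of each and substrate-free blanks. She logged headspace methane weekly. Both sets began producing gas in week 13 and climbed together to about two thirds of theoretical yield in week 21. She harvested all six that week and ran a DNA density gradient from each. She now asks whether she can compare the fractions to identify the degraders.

Her comparison can go ahead as planned. A single harvest date causes trouble when a methanogenic culture uses fully labelled long-chain alkane weeks later than the ordinary form. The labelled bottles then hold less new DNA and an earlier community than their controls, and the treatments need separate harvests at equal conversion.

Her log shows that this did not happen. It covers the labelled bottles themselves, and both sets started together and reached the same share of theoretical yield. Harvesting in week 21 therefore sampled the same growth stage. Spreading the dates would only have cost her replication.

She should treat the bottles as ordinary triplicates. She can measure the buoyant density of each fraction, quantify and sequence its DNA, and compare fractions of equal density between treatments. Candidate degraders are the taxa consistently enriched in heavy fractions from labelled bottles relative to those from controls. The usual caution about cross-feeding applies, although harvesting while methane was still rising helps to limit it. No further incubation or timing correction is needed.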